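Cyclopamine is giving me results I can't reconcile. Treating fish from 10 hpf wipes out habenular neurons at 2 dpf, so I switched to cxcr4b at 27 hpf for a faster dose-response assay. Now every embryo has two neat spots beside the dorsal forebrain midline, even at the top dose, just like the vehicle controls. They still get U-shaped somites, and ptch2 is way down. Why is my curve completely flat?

My best bet is that you're scoring pineal projection neurons. They express cxcr4b in a tidy pair of patches beside the midline and still form without Hedgehog signalling. At 27 hpf, habenular expression is absent or limited to a few left-sided cells even in controls, so there's almost nothing for the drug to remove. The somites and ptch2 show that it is working.

There are three explanations I'd consider, in this order.

1. The spots aren't habenular. Co-stain a few controls and top-dose embryos for the pineal with otx5, and see whether the spots lie within its outline or along its edges. Roll some onto their sides too, to exclude the olfactory placodes, which also express cxcr4b but sit outside the brain, in front of the eyes. In either case, move the assay to about 36 hpf and score only the cells outside and flanking the pineal.

2. The two experiments had different effective exposures. This matters mainly if the stock, start time or embryo density changed. Leave some top-dose siblings until 2 dpf to confirm that they still lose their neurons, and repeat with fresh stock under the original conditions if they don't.

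3. Precursors form but subsequently fail to expand, differentiate or survive. This is unlikely at the top dose, since early Hedgehog blockade normally removes habenular cxcr4b too. To check, fix one treated batch at 36 and 48 hpf and stain for cxcr4b and brn3a. Persistent habenular cxcr4b without brn3a suggests stalled differentiation, while a disappearing domain calls for a cleaved caspase-3 stain.

For the next curve, treat from 10 hpf with equal solvent throughout and split each dose between cxcr4b at 36 hpf and brn3a at 48 hpf, with about 20 embryos for each. Confirm that essentially all vehicle controls have habenular signal. Measure domain size or cell number blind, since presence or absence hides partial effects, and check staging so that delay doesn't pass for loss. If the curves agree, keep the 36 hpf assay. Otherwise, stay with brn3a.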